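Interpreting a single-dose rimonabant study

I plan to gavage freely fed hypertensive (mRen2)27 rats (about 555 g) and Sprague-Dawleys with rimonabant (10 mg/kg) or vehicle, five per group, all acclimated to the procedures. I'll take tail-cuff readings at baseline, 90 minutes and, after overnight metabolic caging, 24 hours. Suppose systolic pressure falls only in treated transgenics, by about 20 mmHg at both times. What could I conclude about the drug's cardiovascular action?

Treated and vehicle rats share the gavage, restraint, warming and metabolic caging, so those influences should largely cancel in acclimated animals. Food intake will not cancel, because rimonabant suppresses appetite and treated rats might eat only half their usual overnight ration. The Sprague-Dawleys do not fully control for this, since a hypertensive strain could respond differently to eating less.

To explain the result, however, that shortfall would have to lower pressure by about 20 mmHg. A rat of this size eats roughly 25 to 30 g daily, so the deficit would be roughly 15 g of chow, once, in an animal with ample reserves. Sustained restriction can lower pressure substantially, but one night of partial feeding is more likely to contribute a few mmHg. Moreover, the full fall is already present at 90 minutes, before any meaningful difference in energy or salt intake could develop. A feeding explanation would require that early drug effect to disappear and be replaced by an equally large dietary one. Persistence of a lipophilic, long-acting drug at 10 mg/kg is much simpler. A pair-fed group could measure the dietary share, but the main conclusion does not depend on it.

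The strains also differ in starting pressure, so an equal proportional response would look smaller in Sprague-Dawleys. Yet a fall of roughly 10% would still exceed 10 mmHg in those rats. Scaling therefore cannot explain a flat response, although tail cuffs with five per group could miss a small one.

The result would support the conclusion that a single oral dose of rimonabant lowers systolic pressure in hypertensive (mRen2)27 rats within 90 minutes, with the effect still evident at 24 hours and no comparable fall in normotensive rats. This is consistent with CB1 signalling helping to maintain their hypertension, while leaving open whether the drug acts on the brain, autonomic nerves, heart or vessels.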